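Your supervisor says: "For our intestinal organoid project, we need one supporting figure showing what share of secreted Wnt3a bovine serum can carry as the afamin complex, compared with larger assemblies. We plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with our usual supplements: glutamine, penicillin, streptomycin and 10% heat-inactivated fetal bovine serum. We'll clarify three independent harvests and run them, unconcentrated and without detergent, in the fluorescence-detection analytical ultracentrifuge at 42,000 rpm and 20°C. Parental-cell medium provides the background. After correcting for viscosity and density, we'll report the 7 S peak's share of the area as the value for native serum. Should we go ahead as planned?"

The instrument will tell you how much fluorescence sediments at each rate in the medium you load. Serum fluorescence, notably from albumin-bound bilirubin, could add to the area, but your parental-cell medium accounts for that. Free GFP sediments well below 7 S and can be excluded. Running unconcentrated samples without detergent avoids creating or dissolving assemblies during preparation, and your viscosity and density corrections put the peaks in the right place. An assembly of similar size could overlap the afamin complex, although 7 S is a reasonable position for it.

The harder question is what a small 7 S share would mean. Native serum might carry little Wnt3a on afamin, or your serum might have lost some of its ability to do so before reaching the cells. Heat inactivation, usually 56°C for 30 minutes, is intended to denature proteins, and its effects extend beyond complement. Afamin must be folded to shelter Wnt's lipid. If heating damages it, more Wnt3a could enter larger assemblies or stay on the cells, and afamin that had itself aggregated could carry fluorescence into the faster fractions. Changes to lipoproteins, which also carry Wnt, could shift the balance too.

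I don't know how much bovine afamin survives that treatment, and it may be most of it. However, nothing in your design would tell you. All three harvests share the heated supplement, so they could agree closely and still be biased, while the parental medium contains no tagged Wnt to reveal the change.

As planned, you risk reporting an effect of heat treatment as a property of native serum, so I would change the supplement first. Grow the reporting cultures and their parental backgrounds in serum that has not been heat-inactivated, keep the rest of the protocol, and describe the result as the 7 S share in 10% unheated fetal bovine serum.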